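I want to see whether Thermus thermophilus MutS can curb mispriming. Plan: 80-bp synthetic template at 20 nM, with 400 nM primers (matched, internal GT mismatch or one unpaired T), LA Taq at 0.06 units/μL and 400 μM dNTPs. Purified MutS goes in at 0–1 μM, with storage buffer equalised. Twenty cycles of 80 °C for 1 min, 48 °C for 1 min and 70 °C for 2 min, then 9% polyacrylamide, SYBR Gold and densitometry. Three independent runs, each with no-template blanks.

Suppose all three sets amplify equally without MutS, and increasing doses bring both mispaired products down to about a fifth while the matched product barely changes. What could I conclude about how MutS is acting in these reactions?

A protein added at up to 1 μM could lower PCR yield by coating DNA, interfering with the polymerase or bringing in a nuclease. Any such general effect should also reduce the matched product, which barely changes. A plateau could hide modest inhibition, since 20 nM template and 400 nM primers allow only about twentyfold amplification. However, all three sets share that ceiling and amplify equally without MutS, and internal mismatches should be well tolerated at 48 °C. General inhibition would need a large hidden difference in priming efficiency to produce a fivefold selective loss with both types of mispair, making it an unlikely main cause.

Heat inactivation is another consideration, but T. thermophilus MutS is stable to roughly 80 °C, and the programme goes no higher. Some activity may be lost over twenty cycles, but that would weaken suppression rather than create selectivity.

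The mismatch also disappears once a primer-derived strand has been copied, because that copy matches the primer perfectly. Products that escape can therefore amplify beyond the reach of MutS. Here the original template is a substantial fraction of the possible yield and presents the mismatch whenever it is primed, while the highest MutS dose exceeds it fiftyfold. Escape could help explain the remaining fifth of the product, but it does not undermine the reduction.

The result would support the conclusion that MutS suppresses amplification in a dose-dependent, mismatch-selective manner, recognising both a GT mispair and a single unpaired T. The likeliest mechanism is binding to the mispaired primer–template duplex and hindering its productive use by the polymerase. Endpoint bands would not distinguish blocked polymerase loading from impaired extension, and the fivefold reduction would not measure binding affinity or inhibition per cycle. The plan is suitable for showing that MutS curbs mispriming under these conditions.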